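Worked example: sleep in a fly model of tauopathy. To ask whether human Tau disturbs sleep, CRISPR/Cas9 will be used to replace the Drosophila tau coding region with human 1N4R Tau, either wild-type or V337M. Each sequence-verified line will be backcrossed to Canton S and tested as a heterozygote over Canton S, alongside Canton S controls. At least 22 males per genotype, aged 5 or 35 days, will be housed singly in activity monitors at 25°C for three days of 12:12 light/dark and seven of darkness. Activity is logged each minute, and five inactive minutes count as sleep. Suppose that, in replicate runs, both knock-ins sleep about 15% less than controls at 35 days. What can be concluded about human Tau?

The result shows that replacing one copy of fly tau with human Tau reduces sleep in older males, but it does not show that human Tau causes the reduction.

Each knock-in makes two changes at once, adding the human protein and removing a fly copy. The heterozygotes therefore have one working fly tau gene, whereas Canton S controls have two. Tau is a neuronal microtubule-binding protein, and halving its gene dose could plausibly produce a modest sleep deficit if the human version substitutes poorly. Both lines share that loss, so their similar 15% reductions fit this explanation as well as they fit an effect of human Tau. They also give no evidence of an additional effect from V337M. Backcrossing and replication cannot resolve this, because the loss is built into the allele.

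The missing comparison is a heterozygous deletion of the same coding region, backcrossed and aged alongside the others. If those flies lose as much sleep, reduced fly tau is a sufficient explanation. If they sleep normally, human Tau is implicated.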